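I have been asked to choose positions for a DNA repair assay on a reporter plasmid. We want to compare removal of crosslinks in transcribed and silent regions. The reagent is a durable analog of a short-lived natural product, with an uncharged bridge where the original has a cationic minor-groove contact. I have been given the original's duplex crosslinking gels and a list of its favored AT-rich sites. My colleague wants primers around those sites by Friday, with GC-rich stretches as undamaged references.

My primer choices assume the analog hits the original's sites. However, that cationic contact may both secure AT binding and keep guanine out. Without it, preference could flip, putting crosslinks in my references and almost none in my targets. I could mistake absent damage for repair. Precedent is slim, so I will check by running both reagents on matched AT-centered, singly GC-substituted and doubly GC-substituted duplexes, at one pH and subsaturating doses. I will rank each reagent's crosslinked fractions and map the reacting bases. If they disagree, the original's list cannot guide my primers.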